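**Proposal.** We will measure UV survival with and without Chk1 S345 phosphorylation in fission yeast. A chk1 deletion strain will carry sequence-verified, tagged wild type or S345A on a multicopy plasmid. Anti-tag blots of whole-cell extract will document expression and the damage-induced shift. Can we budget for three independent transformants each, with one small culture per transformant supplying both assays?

**Review.** Interference from endogenous Chk1 would be the common objection, but the host has none.

I did pause over treating a mutant as unphosphorylated when the only blot is one suited to wild-type signals. Faint responses can disappear in such tests, and multicopy Chk1 mutants can carry phosphate without visibly shifting. Ordinarily that would mean larger cultures, for 10 mg immunoprecipitations and phospho-S345 and tag blots.

However, there must be a residual response for the assay to overlook. Alanine has no hydroxyl group to accept phosphate, so the verified sequence already establishes its absence at position 345, the only site at issue. Small cultures will do. Budget for the three transformants and the direct blots as proposed.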